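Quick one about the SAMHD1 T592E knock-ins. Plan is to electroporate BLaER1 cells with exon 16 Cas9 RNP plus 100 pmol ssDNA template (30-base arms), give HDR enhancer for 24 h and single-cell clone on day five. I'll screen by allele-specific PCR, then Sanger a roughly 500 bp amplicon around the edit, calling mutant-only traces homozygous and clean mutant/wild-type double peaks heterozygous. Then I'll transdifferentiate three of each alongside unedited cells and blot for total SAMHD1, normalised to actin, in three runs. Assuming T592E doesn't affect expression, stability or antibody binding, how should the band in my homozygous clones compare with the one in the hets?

True homozygotes should match the hets, but some clones you call homozygous could give roughly half the signal, because your screen can't tell two edited alleles from one.

Cas9 cuts fairly often produce deletions of hundreds of bases to several kilobases, and HDR enhancers that block end joining can make these more frequent. If one allele takes T592E and the other loses a primer site, your 500 bp amplicon gives a clean mutant-only trace. Since precise editing of both alleles is relatively uncommon, such clones could be a sizeable share of your apparent homozygotes. An allele missing exon 16 will probably yield little stable, full-length SAMHD1. Your hets show both alleles in the trace, so the loss would fall only on the homozygous group and look like T592E destabilising the protein.

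Before transdifferentiating, measure exon 16 copy number by ddPCR or genomic qPCR against a reference locus and unedited cells. Keep only two-copy clones, whose bands should match both the hets and wild type.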